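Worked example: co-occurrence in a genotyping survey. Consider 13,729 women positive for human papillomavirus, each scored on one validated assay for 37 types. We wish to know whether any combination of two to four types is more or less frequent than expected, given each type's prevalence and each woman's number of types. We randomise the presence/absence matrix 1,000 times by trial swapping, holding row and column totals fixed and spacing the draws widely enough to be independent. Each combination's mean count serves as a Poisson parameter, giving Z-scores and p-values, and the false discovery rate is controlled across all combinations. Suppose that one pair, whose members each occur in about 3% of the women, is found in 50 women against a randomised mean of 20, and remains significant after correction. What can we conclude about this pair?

I picture one viral genome arriving with a partner, persisting in epithelium for months, then being swabbed, stored and amplified. Its DNA survives those waits well, so its type is still readable, but it retains no record of whether the other type shared its cell. The pair could have travelled through the same sexual network. Fixing each woman's number of types allows for general exposure, though not such type-specific clustering. Probe cross-reaction could also pair them, but validation makes 30 spurious cases unlikely.

Could the Poisson approximation mislead me? Its standard deviation is about 4.5, giving Z near 6.7 and a tail probability of roughly one in a hundred million. A thousand draws cannot verify that tail, but bringing Z down to 3 would require five times the assumed variance. With two uncommon types and fixed margins, I expect variance near or slightly below the mean, so Poisson should be adequate or conservative.

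I conclude that this pair is detected together about 2.5 times as often as expected, an excess of about 30 women, given type prevalences and each woman's number of types. That is a convincing positive association, although it does not establish that either virus helps the other.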